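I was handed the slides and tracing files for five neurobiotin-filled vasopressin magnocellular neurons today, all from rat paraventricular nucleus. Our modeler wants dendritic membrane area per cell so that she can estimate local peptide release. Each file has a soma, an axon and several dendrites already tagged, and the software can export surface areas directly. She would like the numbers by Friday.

Those areas depend on the tags. These cells can have several axon-like processes, and any tagged as dendrite would inflate her estimate. I'll follow everything leaving the soma and proximal dendrites to its end, looking past myelinated tracts where label may resume. A course toward the median eminence, long constant caliber, extensive thin beaded branching or vesicular glutamate transporter 2 labeling will count as axon-like. I'll tally independent origins, collaterals and ambiguous beaded twigs separately, then export areas with and without the twigs. Evidence for extra axons is sparse, so the slides must settle each case.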